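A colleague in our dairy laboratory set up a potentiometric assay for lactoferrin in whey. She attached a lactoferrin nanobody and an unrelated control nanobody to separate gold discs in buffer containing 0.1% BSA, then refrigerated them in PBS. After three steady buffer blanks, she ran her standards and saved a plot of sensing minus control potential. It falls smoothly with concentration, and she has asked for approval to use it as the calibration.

Approval should wait until she plots the discs separately. A rising control would also produce that falling curve. Albumin-blocked nanobody surfaces can gain potential merely from meeting proteins that wash away, and her blanks contained no protein to expose this.

She should challenge spare controls with every standard and with lactoferrin-free matrix. If they stay within blank variation, her preparation can stand. Otherwise, she should prepare new discs and **soak both kinds in 10 nM lysozyme in 1× PBS overnight at 4 °C**.

Next morning, they need a 1× PBS rinse, 15 minutes in blank sample buffer at room temperature, and a rinse and baseline in 0.001× PBS. Each 15-minute sample incubation, at physiological salt, ends with that same rinse and reading.

This recipe has little testing behind it and may not transfer to whey. She should therefore repeat the challenge and confirm that the sensing disc responds to lactoferrin but ignores unrelated proteins. Should positively charged lysozyme interact troublesomely with acidic whey proteins, she should screen other dilute protein blockers.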